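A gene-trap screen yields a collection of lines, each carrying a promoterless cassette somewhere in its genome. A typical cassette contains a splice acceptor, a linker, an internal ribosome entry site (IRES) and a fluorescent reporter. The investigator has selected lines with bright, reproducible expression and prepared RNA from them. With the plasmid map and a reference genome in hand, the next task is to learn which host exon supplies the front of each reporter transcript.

Most people first try 5' RACE with primers just after the designed acceptor, sparing reverse transcriptase the structured IRES. However, the cell may splice to a cryptic acceptor just before the reporter, discarding the linker, IRES and primer sites. A bright line then gives no product, or only a minority isoform that seems to confirm the design. Splice-site scores cannot rule this out.

**Anchor every primer and search in the reporter's coding sequence.** Any transcript that produces fluorescence must retain it.

1. Choose reporter stretches that are not shared with other fluorescent markers in the line.
2. For RACE, make three antisense primers. Counting from the start codon, try nucleotides 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence even unexpectedly short products, since cryptic splicing shortens them.
3. For RNA sequencing, prefer long paired reads and small pools. Search both orientations for the reporter's first bases, using enough to have no genomic match, and require the mate to match the reporter.
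4. Read upstream from the reporter until the sequence stops matching the cassette. This is the observed junction. Trim the cassette bases and map the remainder.
5. Check that the junction follows an AG in the cassette and coincides with a host splice donor. Allow for unannotated untranslated exons, sometimes tens of kilobases before the coding region.
6. Confirm by genomic flanking PCR that the insertion lies downstream of that donor, correctly oriented.
7. Compare acceptors between independent lines and inspect coverage across the cassette. Trust junction reads over coverage ratios, which also reflect region length, RNA structure and pool composition.

If the IRES is lost, translation may depend on the host reading frame. Evidence for this bypass is limited to one construct in one species, and the RACE design is inferred from sequencing. Priming upstream of the IRES becomes reasonable once you have shown that your mature transcripts retain that region.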